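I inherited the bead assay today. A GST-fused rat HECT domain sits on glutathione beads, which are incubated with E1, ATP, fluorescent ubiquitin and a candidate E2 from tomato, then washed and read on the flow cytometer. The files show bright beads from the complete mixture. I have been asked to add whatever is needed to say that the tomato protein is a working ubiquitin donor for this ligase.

My first instinct is to drop each ingredient and see whether the beads go dark. But dark beads without E2 would only tell me that something about that preparation is needed. A cut-down HECT ligase can polymerise ubiquitin in the company of an E2 incapable of being loaded, and the cytometer would count that as success. There is little evidence on how widely this happens, so I need to find out for our construct.

The essential reagent is therefore the same protein minus its chemistry. I'll turn the catalytic cysteine into alanine, as serine might still take ubiquitin, prepare it by the same protocol and compare melting curves to check folding.

Next I need to see loading itself. I'll mix 20 µM ubiquitin, 5 mM ATP, 300 nM E1 and 2.5 µM E2 in magnesium buffer at room temperature, stopping within ten minutes. Beads and partner proteins stay out because they could deplete the thioester. I want an extra band roughly 8.5 kDa up on a nonreducing gel, gone after reduction and absent for the mutant.

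Then come the beads, with matched concentrations of both versions, followed in priority by tubes without E1, E2, ligase or ATP. I'll blot reduced samples for ubiquitin too. If I can borrow a suitable RING ligase, both versions get tested there, where the E2 must do the catalysis.

I should also check whether this is a Ubc13 relative. If so, I'll run ligase reactions plus and minus its variant partner, whose effect isn't consistent. Washing discards free chains, so I'll save supernatants and look for di-ubiquitin around 17 kDa, as well as monoubiquitinated ligase, before recording a negative.

Loading plus cysteine-dependent brightness earns the word "donor". Bright mutant beads leave the question open, and I'd move to briefer or more dilute reactions, intact ligase, or E1-free discharge from purified, loaded E2.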